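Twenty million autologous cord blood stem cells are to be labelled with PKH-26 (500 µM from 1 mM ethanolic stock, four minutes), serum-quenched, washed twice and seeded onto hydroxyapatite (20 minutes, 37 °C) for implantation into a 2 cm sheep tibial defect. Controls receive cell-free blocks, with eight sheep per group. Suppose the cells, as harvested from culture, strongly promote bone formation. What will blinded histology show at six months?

If these cells promote bone formation but the grafts did no better than the controls, I would look at what happened between harvest and implantation. The cell-free blocks cannot tell me whether the implanted cells were alive.

My first thought is dye toxicity. PKH-26 is usually well tolerated at roughly 2–20 µM, but 500 µM is at least 25 times that, enough to threaten membrane integrity. The solvent is worse. Reaching 500 µM from a 1 mM ethanolic stock means that the staining mixture is about 50% ethanol. Four minutes in that will permeabilise and essentially fix mammalian cells, so I would expect almost none to survive. Serum and washing cannot reverse the damage. Dead cells can still fluoresce brightly and lodge in hydroxyapatite, so labelling and seeding could both look successful.

I therefore expect histology to show little or no difference between the groups, with both having the limited bone ingrowth from the cut ends that the scaffold supports alone. That would be a false negative, and any remaining fluorescence could be debris or dye in macrophages. Before operating, I would check whether 500 µM is a transcription error, label at a few micromolar with ethanol at about 1% or less, and confirm viability, attachment and growth afterwards.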